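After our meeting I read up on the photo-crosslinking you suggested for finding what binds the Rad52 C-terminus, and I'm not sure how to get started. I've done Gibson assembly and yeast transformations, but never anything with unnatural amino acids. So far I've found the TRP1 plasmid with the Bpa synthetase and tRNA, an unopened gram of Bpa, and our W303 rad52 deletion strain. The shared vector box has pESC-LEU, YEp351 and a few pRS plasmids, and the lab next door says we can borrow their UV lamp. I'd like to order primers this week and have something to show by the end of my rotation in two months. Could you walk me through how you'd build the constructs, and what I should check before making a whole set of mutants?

I'd Gibson RAD52, with 500 bp of its promoter, a C-terminal 3xFLAG tag and a terminator, into pRS423 if you have it, otherwise YEp351. A leucine tRNA gene just upstream of LEU2 can impair Bpa incorporation in pESC-LEU, and possibly YEp351, so check the sequence and delete it first by inverse PCR, sparing the LEU2 promoter. Multicopy expression offsets inefficient amber suppression, and you can switch to a centromeric pRS if levels are excessive. Check your residue numbering, since older papers count from an upstream ATG.

Use overlapping primers to introduce TAG at three sites beside the known Rad51-binding region, ending the tag with TAA. Sequence them and cotransform with the TRP1 plasmid, first checking that your deletion leaves both markers free.

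Before making more, look for Bpa-dependent full-length protein, rescue on 0.01% MMS with Bpa, and a UV-dependent Rad51 adduct. Use 1 mM Bpa from a 100 mM stock in 1 M NaOH, neutralising with HCl. Confirm the lamp is 365 nm, and irradiate chilled cells for 30 minutes. Immunoprecipitate if bands are faint, and aim to finish this pilot by week four.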